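Skimming the Acinetobacter biofilm method, I could easily conclude that starter cultures diluted to equal density are interchangeable. They aren't. Bacteria from an unshaken starter build much more film on glass in a day than those from a shaken one, probably because accumulated signals have readied them to attach.

What I take from this is that dilution resets the number of cells without resetting their condition. Any assay on living material may partly report how that material was raised.

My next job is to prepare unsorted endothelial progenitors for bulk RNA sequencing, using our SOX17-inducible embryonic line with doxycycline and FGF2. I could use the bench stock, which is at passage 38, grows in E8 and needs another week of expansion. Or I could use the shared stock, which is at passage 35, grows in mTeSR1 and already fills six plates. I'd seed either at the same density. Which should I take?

Equal seeding makes these look equivalent, but they have been raised differently, and that can persist into a common protocol. The stocks are my starters, and conversion is my biofilm assay. If many cells fail to convert fully, their RNA will dilute the endothelial transcripts, and I could mistake a mixture's profile for that of a progenitor.

The bacteria don't tell me which stock to choose, and their signalling explains nothing here. I need the specific fact that several passages in albumin-free E8 give about 90% CD31+CD34+ cells, against roughly 50–65% without adaptation. That rests on one line, and the cause is unknown. I'll take the bench stock, make sure it has had about three passages or more in E8, and grow every replicate that way. Before extracting RNA, I'll co-stain a sister well for CD31 and CD34.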